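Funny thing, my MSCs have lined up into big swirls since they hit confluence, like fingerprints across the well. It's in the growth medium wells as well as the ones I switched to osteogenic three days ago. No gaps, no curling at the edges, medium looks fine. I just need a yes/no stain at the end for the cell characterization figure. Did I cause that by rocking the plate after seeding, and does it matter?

No, you didn't cause it, and it doesn't matter for your stain. Fingerprint swirls are normal for confluent MSCs. They are long, spindle-shaped cells, so they line up with their neighbors as they run out of room. Seeing it in both media fits that. Uneven seeding would instead show up as a dense center or rim with sparse areas elsewhere.

Carry on to about day 21, feeding every three or four days. The induced cells may become broader and less neatly aligned, and dark, grainy deposits often appear in the second or third week. Mineral sometimes follows the swirls, which still counts.

The one thing to watch with any dense layer is peeling later on. Use warm medium, add it slowly down the wall, and leave a little behind when you aspirate so the tip never touches the cells. If an edge starts lifting after deposits have appeared, fix that well and a matching control early rather than risk losing the sheet.

At the end, rinse gently with calcium-free PBS, fix in 4% formaldehyde for 15 minutes and rinse with distilled water. Stain with 2% alizarin red at pH 4.1 to 4.3 for about 20 minutes, then wash with water until the washes are clear. Treat the growth medium wells identically and photograph both at the same settings. Red deposits in the induced wells beside an essentially unstained control give you your yes. If you can see no deposits by day 21, give the wells another week before fixing.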